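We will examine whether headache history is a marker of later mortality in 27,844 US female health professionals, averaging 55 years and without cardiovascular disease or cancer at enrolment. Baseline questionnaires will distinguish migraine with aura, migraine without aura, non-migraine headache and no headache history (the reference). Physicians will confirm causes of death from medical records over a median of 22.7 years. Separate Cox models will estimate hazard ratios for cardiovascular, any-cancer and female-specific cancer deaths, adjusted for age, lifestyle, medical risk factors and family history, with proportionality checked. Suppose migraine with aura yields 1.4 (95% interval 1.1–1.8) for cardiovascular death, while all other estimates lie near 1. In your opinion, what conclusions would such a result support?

The result would support migraine with aura as a marker of moderately higher cardiovascular mortality in these women. Their adjusted rate of cardiovascular death would be about 40% above that of women without headache history, with the data compatible with an excess of roughly 10% to 80%. There would be no evidence of a similar association for migraine without aura or non-migraine headache, or between any headache type and cancer death.

With several causes of death, it is natural to ask whether deaths from one cause distort the estimate for another. A Cox model that censors other deaths estimates the cause-specific hazard, meaning the rate among women still alive, and that suits the question being asked. For a higher cardiovascular rate to fail to translate into a higher probability of cardiovascular death, women with aura would have to be removed substantially faster by other causes. Here the estimates for cancer, a major competing cause, lie near 1, and most initially healthy women of this age will survive the follow-up. Competing deaths therefore do not change the interpretation.

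The design otherwise supports this reading. Headache was recorded before the outcomes, women with existing cardiovascular disease or cancer were excluded, causes of death were confirmed by physicians, and the main risk factors were adjusted for. An association confined to aura and cardiovascular death also fits the established link between aura and ischaemic stroke.

The estimates near 1 should be reported with their intervals, since those for rarer outcomes, such as female-specific cancer death, may leave room for modest effects. The aim is to identify a marker, so there is no need to claim that aura causes the deaths. The authors could fairly conclude that, among initially healthy female health professionals in middle age and beyond, migraine with aura predicts cardiovascular death independently of the measured risk factors.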